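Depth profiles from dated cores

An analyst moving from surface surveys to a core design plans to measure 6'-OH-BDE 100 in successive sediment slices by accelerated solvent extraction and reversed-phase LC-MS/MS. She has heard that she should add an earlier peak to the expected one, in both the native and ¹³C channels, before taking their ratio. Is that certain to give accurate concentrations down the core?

No. Summing is workable, but it assumes similar detector responses and has no proven advantage over parent-only integration. Native and label do each give an earlier peak, as observed in one laboratory's sediment analyses, and ignoring it drops signal from both. Even when it is included, expect relative recovery of approximately half. For every slice, she should add label before extraction, locate both peaks from it, and divide the native sum by the labeled sum. She should calibrate identically and publish the profile with the recovery measured in spiked blank sediment.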